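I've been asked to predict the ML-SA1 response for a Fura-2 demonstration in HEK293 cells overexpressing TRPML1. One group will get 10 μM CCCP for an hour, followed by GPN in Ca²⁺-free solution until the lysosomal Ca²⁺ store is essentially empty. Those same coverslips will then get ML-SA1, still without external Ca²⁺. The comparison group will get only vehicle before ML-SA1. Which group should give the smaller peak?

CCCP makes me pause. In overexpressing cells, this exposure reduces the GPN response yet increases the ML-SA1 peak, probably because oxidation sensitizes the channel. With Ca²⁺ still in the lysosomes, I couldn't predict one response from the other.

But these coverslips will have had their store emptied before the agonist arrives, and the bath offers nothing to refill it. However readily TRPML1 opens, it can't release Ca²⁺ that has already left. The ordinary reasoning holds, so I'll predict a much smaller peak in the treated group and run the demonstration as written.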